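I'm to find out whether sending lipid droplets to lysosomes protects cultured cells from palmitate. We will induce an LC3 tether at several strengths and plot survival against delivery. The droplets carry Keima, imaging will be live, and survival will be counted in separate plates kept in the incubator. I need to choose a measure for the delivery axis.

Phototoxicity would be most people's first objection, but the survival plates never go under the laser.

My concern is that the intervention acts on the place where the signal is made. A treatment that touches detection gets mixed up with its own effect. Enzymologists meet this when indomethacin dims the fluorescence by which they follow inhibition, and they have to measure the product directly.

For me the vulnerable step is acidification. Lysosomes crammed with lipid probably lose some acidity, so Keima would compress the top of my axis. I might then decide that protection keeps rising without any further delivery.

Since the strongest induction may be undercounted most, and a pH 4.5 clamp would look fine regardless, I need a pH-independent measure. At each strength I'll count droplets enclosed by tagged LAMP1 in three dimensions and see how many Keima detects. Unless that share is consistently high, I'll plot enclosure. I'll also measure surface LAMP1 and triglyceride in cells and serum-free medium at about six hours, because exocytosed lipid would escape both counts.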